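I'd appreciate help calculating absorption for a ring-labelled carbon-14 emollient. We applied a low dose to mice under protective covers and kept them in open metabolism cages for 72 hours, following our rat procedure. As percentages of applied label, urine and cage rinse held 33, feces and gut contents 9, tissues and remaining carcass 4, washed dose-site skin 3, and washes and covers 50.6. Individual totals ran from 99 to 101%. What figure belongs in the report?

Report 46% absorbed, using the ordinary sum.

Open cages cause trouble when animals exhale label as CO₂, which leaves a hole in the balance and makes absorption look low. Mice can do this after skin dosing even when rat or oral mouse results suggest little loss. Your fractions, however, add to 99.6%, and every animal is close to 100%. The missing 0.4% is tiny beside the absorbed amount, leaving no room for meaningful exhalation. You have no reason to repeat the work with air traps or adjust the result.

1. For each mouse, add urine, cage rinse, feces, gut contents, tissues and remaining carcass. Your averages give 33 + 9 + 4 = 46%.
2. Present the mean and standard deviation of those individual sums, stating the dose and the 72-hour period.
3. Show the 3% in washed dose-site skin separately as potentially absorbable, and classify washes and covers as unabsorbed.
4. Include the recovery table, noting that expired air was not collected and that recovery was essentially complete without it.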